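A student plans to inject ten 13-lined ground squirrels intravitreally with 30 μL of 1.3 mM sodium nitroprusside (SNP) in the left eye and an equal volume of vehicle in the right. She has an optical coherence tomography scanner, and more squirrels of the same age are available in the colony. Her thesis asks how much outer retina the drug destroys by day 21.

**1. The customary analysis divides treated thickness by fellow-eye thickness. Why does that fall short?**

At this dose, SNP can damage both retinas. With equal starting thicknesses and fractional losses t and c in the treated and fellow eyes, apparent thinning is 1 − (1 − t)/(1 − c). Hypothetical losses of one half and one third would therefore read as only one quarter.

**2. Would subtracting the right eye's change from baseline solve the problem?**

No. That change may itself be drug damage, so subtracting it discards part of the effect. She needs both baseline scans and squirrels that never receive SNP, assigned at random to vehicle in both eyes during the same season.

**3. What should she calculate and report?**

For every eye, she should calculate 1 − day 21 thickness/baseline thickness across several registered sites. After averaging the two eyes within each control, she subtracts the control mean from the mean for SNP eyes. She then does likewise for fellow eyes and counts those with lesions under masked grading. How often they are injured is poorly established, so she must measure it.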